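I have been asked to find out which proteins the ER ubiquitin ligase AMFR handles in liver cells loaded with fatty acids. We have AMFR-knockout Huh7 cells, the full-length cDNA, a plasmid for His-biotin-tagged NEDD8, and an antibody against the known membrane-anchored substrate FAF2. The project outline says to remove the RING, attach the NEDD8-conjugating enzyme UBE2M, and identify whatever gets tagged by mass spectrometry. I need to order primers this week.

My instinct is to keep every membrane helix, since that should preserve location and substrate contacts. But AMFR lacking only its RING can be expressed as a UBE2M fusion and still transfer hardly any NEDD8. The small cytosolic CUE domain, which I would have dismissed as ubiquitin-binding machinery, can support labeling even of FAF2. I therefore need several constructs, and measured transfer has to choose among them.

1. I will clone three RING-free UBE2M fusions together: CUE alone, CUE through the E2-binding G2BR region, and the full RING deletion. If I can afford only one, it will be CUE through G2BR.
2. I will express each with tagged NEDD8 in the knockout cells, using unfused AMFR as the baseline.
3. I will blot for the fusion, which only tells me that it is made. Then come the two deciding tests: do total NEDD8 conjugates rise, and does FAF2 become modified? A construct must pass both, however natural it looks.
4. I will take two active fusions, if I have them, through nickel purification, streptavidin purification and mass spectrometry. Boundaries can change the yield considerably, and the longer list need not be the more specific one.
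5. I will look for AMFR, FAF2 and BAG6 among the hits. CUE could bind chains built by other ligases, so I want unfused UBE2M and a binding-defective fragment as controls.
6. I will validate candidates with intact AMFR by endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after changing AMFR levels.

Compact fusions may give UBE2M better access to substrates or its E1, but that is unproven. The evidence for the ranking is qualitative, the false-positive rate is unknown, and soluble pieces may miss proteins recognized inside the bilayer. I will book the mass spectrometer once I have seen my own pilot blots.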